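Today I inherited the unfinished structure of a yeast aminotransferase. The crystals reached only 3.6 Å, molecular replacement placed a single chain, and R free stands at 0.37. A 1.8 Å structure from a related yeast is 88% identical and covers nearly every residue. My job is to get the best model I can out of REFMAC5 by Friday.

At worse than 3 Å, riding hydrogens typically cost about half a point of R free in REFMAC5, even though they add no parameters. I will therefore use MAKE HYDROGEN NO. Nobody has pinned down why, so I can check my version by running with and without them. Weighting stays automatic, as small fixed weights generally lose. I will give the model 40 cycles under ProSMART homologue restraints, then swap those for jelly-body restraints (sigma 0.01) for another 20. Keeping the runs apart lets it borrow the relative's geometry and then relax into my data.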